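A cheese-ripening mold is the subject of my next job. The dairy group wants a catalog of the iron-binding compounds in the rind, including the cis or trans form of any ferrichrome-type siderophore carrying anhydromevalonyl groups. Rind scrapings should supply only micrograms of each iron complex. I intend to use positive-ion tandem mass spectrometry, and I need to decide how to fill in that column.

Without iron, trans desferrirubin expels an internal hydroxyornithine (130.074 Da), while cis desferrirhodin chiefly drops acyl groups (112.052 Da apiece). Their complexes apparently lack this contrast, so I'll demetallate some rind material with 8-hydroxyquinoline. Then I'll fragment its [M+H]⁺ exactly as I do both standards, resolving hydroxyornithine loss from acyl plus water (130.063 Da). Trans epichloënin A follows the pattern too, but for this mold's compounds it is only an expectation. A clear match to one of two distinct reference spectra earns a provisional entry. Anything else I'll leave blank and scale up for NMR.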